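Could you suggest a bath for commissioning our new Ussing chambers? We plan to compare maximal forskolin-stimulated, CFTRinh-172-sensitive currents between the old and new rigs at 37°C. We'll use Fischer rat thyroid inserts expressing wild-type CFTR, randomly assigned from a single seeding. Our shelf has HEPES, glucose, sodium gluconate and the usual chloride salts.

Batch variation would be most people's concern, but randomising one seeding deals with it. Your shelf will make a bare-bones solution, and cells denied a supporting ingredient can give deceptively low output. Stem cells, for instance, languish in ultrafiltered serum because the filter takes out growth factors along with the unwanted particles.

The corresponding omission in CFTR work is phosphate. Without it, lumacaftor-rescued F508del current in these cells falls to roughly a quarter, understating rescue even relative to wild-type. Those experiments need millimolar phosphate and apical sodium, probably to help a poorly opening channel.

Your inserts contain no rescued mutant, however, and wild-type current shows no detectable dependence. Make ordinary HEPES saline with glucose, pH 7.4 at 37°C, substitute sodium gluconate apically for the chloride gradient, and fill both rigs from the same bottles.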